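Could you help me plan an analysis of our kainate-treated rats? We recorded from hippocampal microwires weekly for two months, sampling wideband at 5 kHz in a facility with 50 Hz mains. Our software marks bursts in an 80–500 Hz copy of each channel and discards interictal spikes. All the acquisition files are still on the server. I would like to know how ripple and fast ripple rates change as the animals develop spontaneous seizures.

Go back to the acquisition files to find each burst's frequency. A short, strong burst near 65 Hz has energy extending above 80 Hz, so it can set off your detector however steep the filter is. It is a true oscillation, so spike rejection keeps it. Measured on the filtered copy, it looks like a ripple, and a rise in gamma over the weeks could pass for a rise in ripples.

1. Cut one second of unfiltered data centered on each mark. Use the filtered copy only to obtain the Hilbert envelope.

2. Apply a Stockwell transform to the unfiltered segment. This is a sliding Fourier transform with a Gaussian window of standard deviation 1/f seconds at frequency f. Take the power spectrum where the envelope is largest.

3. Locate the high-frequency peak between 60 and 500 Hz. Starting at 80 Hz would bring the error back. Look above 500 Hz as well, where peaks suggest sharp artifacts.

4. Find the minimum between 40 Hz and the peak, then the nearest local maximum below that trough. Keep the event if trough power is under 0.8 times peak power and peak power exceeds half that lower maximum, throughout the envelope's half-maximum width. These cutoffs rest on very little human data, so tune them on rat events you have inspected, using your own power scale.

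5. For every wire and week, report gamma (below 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz). Check for second peaks, since a ripple can conceal an accompanying fast ripple.

Finally, plot each rat's peak frequencies. If they crowd against 60 Hz, lower both search floors as far as line noise allows. Check doubtful events against raw cycle spacing. Keep the gamma counts, because those bursts may also reflect epileptic tissue.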